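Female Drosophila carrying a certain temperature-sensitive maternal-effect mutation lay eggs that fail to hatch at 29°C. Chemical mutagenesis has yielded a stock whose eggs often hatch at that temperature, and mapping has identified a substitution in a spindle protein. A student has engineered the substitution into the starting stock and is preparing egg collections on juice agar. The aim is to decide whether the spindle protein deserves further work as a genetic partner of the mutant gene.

Hatching requires a minimum level of function, so an egg that falls just short scores the same as one that is badly defective. The selected stock may clear that minimum through several variants acting together. The engineered flies carry only one, and collections at 29°C alone could make a true suppressor appear useless.

Add collections under slightly gentler conditions. Test the starting stock at 28.5°C, 28°C and onward until some eggs hatch, since a small benefit should show there. This point has to be measured because there is no dependable offset. Before scoring engineered flies, fix a series of half-degree steps from there to 29°C.

At every step, compare the starting stock, the selected stock, independent engineered lines, the selected stock with the substitution reverted, and the substitution alone. Keep exposure timing constant, measure temperature at the agar, and report each female's hatched fraction. If the substitution is harmful alone, multiply the single-mutant viabilities to obtain the expectation without interaction.

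Rescue that appears only with cooling still establishes partial suppression. Abandon the candidate only when it fails near the survival boundary and reversion also has no effect.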